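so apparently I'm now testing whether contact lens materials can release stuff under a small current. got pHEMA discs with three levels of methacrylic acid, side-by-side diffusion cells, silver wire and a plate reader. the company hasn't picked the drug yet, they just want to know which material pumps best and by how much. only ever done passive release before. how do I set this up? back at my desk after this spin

I'd measure transport of a neutral tracer across each disc, with and without current, which ranks electroosmotic pumping without needing the drug. Expect more methacrylic acid to pump more, though swelling can change the order.

1. Soak the discs in PBS at pH 7.4, with changes, until their weight is stable, then measure thickness.
2. Coil the silver wire and chloridise it electrically in 0.1 M HCl. Give the cathode more charge than a run will pass, since its coating gets consumed.
3. Clamp each disc between stirred chambers at 34 °C. Put 5 mM paracetamol on the anode side and PBS opposite.
4. Once passive flux is steady, which may take overnight, apply a constant 0.5 mA/cm² for four hours. Sample the receiver every 30 minutes, replacing the volume and checking pH.
5. Read at 243 nm in UV-transparent plates against standards, including a tracer-free disc to catch leachables.
6. Use four discs per material, and repeat at 0.1 and 0.25 mA/cm².

Divide flux by donor concentration and plot it against current density. The ratios of the slopes tell the company which pumps best and by how much for that tracer. Reversing polarity should suppress transport.

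Those ratios can shift with solute size, probably because adding charge also changes a gel's pores. That may not hold in pHEMA, so check each material with neutral 3 kDa Texas Red dextran, or a tracer near the likely drug size, and report a ratio for each size.

If your reader lacks UV, start with the dextran, though tight pHEMA may exclude it. Retest with loaded discs once they choose a drug, because its charge could change the ranking.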